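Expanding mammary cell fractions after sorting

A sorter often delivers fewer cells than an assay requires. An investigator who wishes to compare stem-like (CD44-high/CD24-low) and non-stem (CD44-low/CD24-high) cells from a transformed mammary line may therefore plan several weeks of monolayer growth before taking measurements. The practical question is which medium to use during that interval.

A hasty comparison after growth in serum-free mammosphere medium could credit stem-like cells with the properties of a mixture. In the HMLER line, attached stem-like cultures gain epithelial cells within two weeks in that medium, and non-stem cultures die. Complete medium with 10% serum sustains both phenotypes for about a month. Findings vary between laboratories and other lines may differ, so grow both fractions in each candidate medium for 14 days, checking viability, morphology and markers against freshly sorted cells. Begin with complete medium, and keep it if both remain alive and distinct.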